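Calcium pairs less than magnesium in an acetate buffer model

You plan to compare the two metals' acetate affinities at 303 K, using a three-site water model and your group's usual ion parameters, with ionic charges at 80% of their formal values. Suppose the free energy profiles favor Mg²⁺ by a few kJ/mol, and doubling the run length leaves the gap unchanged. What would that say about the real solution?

Check each metal against its experimental acetate affinity before interpreting the gap. Scaling both by 0.8 can leave Ca²⁺ underbound and Mg²⁺ acceptable, giving magnesium an artificial lead of about 3 kJ/mol. This is established for one parameter set in SPC/E water at 310 K and is a possibility in yours. Extra run time does nothing to force-field error.

Use about 3 μs of enhanced sampling per metal at your production settings. Define binding as a metal–carboxyl carbon distance below 0.4 nm, and correct for standard volume and ionic strength. Compare the two free energies and their difference with measured values, then repeat with solvent-shared pairs included. If the verdict changes, adopt the definition that matches the experiment before touching any charges.

Retune only an ion that still misses. For weak calcium binding, 0.85 in the calcium system is the first thing to try, though it may not transfer to your model. Recheck the affinity, and confirm contacts with carboxyl oxygens near 0.23 nm for Ca²⁺ and 0.21 nm for Mg²⁺. Claim a preference only if it survives once both metals agree with experiment.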